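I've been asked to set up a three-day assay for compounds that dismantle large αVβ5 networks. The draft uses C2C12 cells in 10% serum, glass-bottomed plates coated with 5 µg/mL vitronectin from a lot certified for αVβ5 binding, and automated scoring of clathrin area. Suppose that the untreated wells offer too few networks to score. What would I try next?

Dead coating protein would be anyone's first guess, but this lot has proven activity. What I'm really assuming is that good binding means quick construction. Those are separate properties, and if the second is lacking I could spend weeks optimizing the first.

Large networks take about ten days on vitronectin, so sparse wells on day three would be normal. I might abandon a workable assay, or settle for screening against plaques.

My next move would be fibrillar collagen I, which gives these cells networks in one to three days, though no one knows how. I'd neutralize it cold, spread it very thinly and polymerize for 30 minutes at 37 °C. Since the evidence is only representative images, I'd count network-bearing cells on both coatings at 24, 48 and 72 hours. I'd also rebuild the scoring around αV and stonin1, with clathrin in its own column, because it misses most of the network.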